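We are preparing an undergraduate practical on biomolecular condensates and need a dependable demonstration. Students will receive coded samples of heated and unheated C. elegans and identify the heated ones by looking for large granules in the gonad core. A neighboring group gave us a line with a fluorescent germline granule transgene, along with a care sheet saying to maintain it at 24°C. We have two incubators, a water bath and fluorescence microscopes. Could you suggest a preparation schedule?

The customary approach is to follow that sheet, since warmth limits silencing of germline transgenes, but it would spoil your demonstration. After growth at 24°C, under a tenth of heated worms can be expected to show large core granules, so many of the coded samples would look alike. Growth at 20°C should give them in roughly nine tenths.

1. Well before class, set an incubator to 20°C and record its temperature with a separate thermometer. See whether your line stays fluorescent there. If it goes dim, obtain endogenously tagged TIAR-1 or prepare slides stained for CGH-1.
2. About three days ahead, plate L1s that hatched at 20°C, and keep them at that temperature without letting food run out. A last-minute transfer from the warm incubator is not a dependable substitute.
3. Roughly two days later, move mid-L4s to seeded plates and let them mature for 18–20 hours, still at 20°C.
4. Seal the plates. Immerse half at 31°C for three hours, and leave the others in the incubator.
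5. Have students take pictures as soon as heating ends. The granules fade within about four hours, so each class needs its own batch.
6. Ask students to sort cores by whether they hold large, small or no granules. Supply size limits drawn from rehearsal photographs of heated and unheated 20°C worms. Tell them to disregard P granules around nuclei and to tally oocytes apart from cores.

At rehearsal, at most about 5% of unheated animals should score as large. If heated animals have granules only in oocytes, review how they were reared before turning up the bath, and verify the strain, since loss of tiar-1 looks the same by CGH-1 staining. Neither oocyte granules nor hsp-16.2 induction can certify a batch, because both persist after warm growth.

This advice rests on limited evidence and may not extend to other tissues or stresses. Rehearsing with a plate from each temperature will show whether it holds for your line.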